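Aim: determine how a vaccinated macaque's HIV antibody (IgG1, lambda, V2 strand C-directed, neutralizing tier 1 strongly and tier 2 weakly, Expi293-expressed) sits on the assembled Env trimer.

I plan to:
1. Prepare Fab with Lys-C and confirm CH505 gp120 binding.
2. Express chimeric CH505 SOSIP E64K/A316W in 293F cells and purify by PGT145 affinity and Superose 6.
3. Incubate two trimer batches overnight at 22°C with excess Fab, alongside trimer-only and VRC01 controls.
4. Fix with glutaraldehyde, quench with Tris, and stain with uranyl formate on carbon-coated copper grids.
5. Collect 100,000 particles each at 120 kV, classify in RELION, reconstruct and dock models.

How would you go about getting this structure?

Let's picture where this epitope sits. In closed Env, V2 strand C is part of a beta sheet at the apex, surrounded by glycans and neighbouring protomers. Broadly neutralizing apex antibodies can recognize that arrangement, but many vaccine-elicited antibodies recognize the same residues as a helix or loop. Strong tier 1 and weak tier 2 neutralization suggests that ours needs an open or locally rearranged apex.

Now we look at the trimer we're offering it. E64K and A316W discourage opening and V3 exposure, and PGT145 purification selects molecules with a closed apex. Both choices work against the state our Fab probably needs. Binding to gp120 won't reassure us, because V2 is much less constrained on the monomer. VRC01 binds closed trimers, so that control could look excellent while our sample yields only bare Env. Overnight incubation with excess Fab might capture rare openings, but we can't count on it, and more particles won't recover a complex that never formed.

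The other steps worry me less. Lys-C could damage the Fab, but the gp120 check covers that. Glutaraldehyde is added after binding, so it is unlikely to mask an occupied epitope. Negative stain, at roughly 20 Å, should give us the approach angle, though not individual contacts.

I think poor occupancy is more likely than not, so I'd make two changes before collecting images. First, we test Fab binding to the actual unfixed SOSIP by size exclusion, confirming on a gel that Fab co-elutes with intact trimer. Second, if binding is poor, we switch to a matched trimer lacking E64K/A316W, purified by lectin and size exclusion, and apply the same test. We then image whichever forms an intact complex, treating a structure from the looser construct as a view of that more open state. If Fab travels only with dissociated subunits, there may be no stable trimer complex to reconstruct.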